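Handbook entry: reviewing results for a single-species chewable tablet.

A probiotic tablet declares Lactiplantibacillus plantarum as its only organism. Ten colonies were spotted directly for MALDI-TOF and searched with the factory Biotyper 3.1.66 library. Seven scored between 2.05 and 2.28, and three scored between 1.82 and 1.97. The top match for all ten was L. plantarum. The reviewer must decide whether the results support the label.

These results support the label and can go through routine review.

1. Check which name accompanies the lower scores, because that determines whether they need special handling. When this library calls a directly spotted probiotic colony Lacticaseibacillus zeae at 1.700–1.999, it is probably Lacticaseibacillus rhamnosus, despite that species' many reference spectra. Here every colony matched L. plantarum, which lies outside that group of close relatives. There is no reason to order L. rhamnosus PCR.

2. Accept the seven calls above 2.0 under the normal criteria, since they meet the usual species threshold.

3. Record the other three as lower-confidence L. plantarum matches. Weak calls for such species are generally right, and these agree with the stronger calls from the same tablet.

4. Respot those three with 70% formic acid if your reporting rules require 2.0 for each isolate. Direct smears vary in quality, and the treatment may improve their spectra.

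5. Report that the labeled species was recovered. Include the scores, preparation and library version so that readers can see what the identification rests on.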